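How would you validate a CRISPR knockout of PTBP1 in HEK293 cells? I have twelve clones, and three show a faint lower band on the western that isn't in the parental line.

Sequence the target site in all twelve and prioritize the nine without the extra band. The other three probably make shortened PTBP1 through an in-frame deletion, exon skipping or a downstream start.

- Deconvolve Sanger traces with ICE or use amplicon sequencing. HEK293 cells often carry extra alleles, and all must be disrupted.
- Reblot with an antibody against a different region, preferably C-terminal.
- Blot for PTBP2, which should rise as its exon 10 inclusion increases. It can also cross-react with PTBP1 antibodies.
- If you need those three clones, try PTBP1 siRNA. A fading band indicates residual PTBP1, while a persistent one suggests cross-reactivity.

Keep two or three clean clones, freeze them early because PTBP2 compensates over time, and confirm your phenotype by re-expressing PTBP1.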